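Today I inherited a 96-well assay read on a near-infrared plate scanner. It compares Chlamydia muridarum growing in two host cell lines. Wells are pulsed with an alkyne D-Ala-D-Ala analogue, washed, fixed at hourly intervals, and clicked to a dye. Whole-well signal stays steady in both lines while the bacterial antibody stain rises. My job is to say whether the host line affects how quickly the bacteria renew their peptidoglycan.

I should rerun the plate with incorporation blocked, then lift the block. Probe left inside the cells may be refilling the wall, in which case very different turnover rates could give equally steady wells. Dividing by antibody signal would mostly measure growth, and competing D-Ala-D-Ala may barely reduce the refilling.

I will try 125 µM MP265, first checking in each line that it prevents labeling when given with probe, since I cannot assume that it works here. Each line gets inhibitor, vehicle and excess-dipeptide columns, fixed at 0, 5, 15, 30, 45 and 60 minutes and hourly afterward. Extra columns get one hour of inhibitor followed by 30 or 60 minutes in plain medium. A rebound would demonstrate active bacteria drawing on stored or recycled label.

I will fit background-subtracted inhibitor wells to L(t) = A·exp(−kt) + C and compare ln(2)/k between lines. Detachment and lysis also darken wells, so I need the counterstain, a viability assay and a second inhibitor. I will report half-lives during synthesis arrest, because the drug might alter degradation.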